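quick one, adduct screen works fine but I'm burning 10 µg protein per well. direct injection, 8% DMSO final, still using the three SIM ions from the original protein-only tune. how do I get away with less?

Re-pick your SIM ions first. In a heated source, 8% DMSO can lower a small protein's charge by one or two, even in acid, so the original three may now sit on the envelope's weak edge. Look towards higher m/z, but check both sides, since the direction varies between setups. Run a full scan in the actual assay mixture, choose the three strongest clean charge states plus their adduct counterparts, and retune the source in that mixture.

Next, cut DMSO to 1 or 2% if compound solubility allows, rechecking the envelope afterwards because it may move back. If salts are still suppressing signal, add a short C4 trap and divert the wash to waste, which often brings the requirement below 1 µg. That removes DMSO too, so re-pick the ions.

Then try 5, 2, 1 and 0.5 µg with a known partial binder in low-binding plates, and keep the lowest that preserves percent adduct. If you inject only part of each well, shrink the reaction volume too.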